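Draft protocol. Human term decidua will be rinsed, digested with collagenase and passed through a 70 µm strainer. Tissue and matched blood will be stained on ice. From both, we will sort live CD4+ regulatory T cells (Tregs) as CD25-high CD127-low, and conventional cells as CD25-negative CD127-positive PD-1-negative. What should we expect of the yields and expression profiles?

Comments. Cells must pass several all-or-nothing tests before anything confirms their identity. Such tests shed the less typical members of a group, changing its average as well as its count. Biophysicists who watch molecular motors spin beads encounter this: keeping only clean circular tracks discards working motors and can leave a disproportionately slow sample.

Your clean circles are cells resembling those in blood. Since some decidual Tregs carry CD127, the yield may fall short, by an amount that is not well established. The conventional gate also drops PD-1-high FOXP3-negative cells, which are probably conventional effectors, so expression differences between the lineages may be inflated. Results elsewhere are mixed, and the revision should include a check.

1. Add CD26, and gate decidual Tregs as CD25-high CD26-low at any CD127 level.
2. Gate decidual conventional cells as CD25-low/intermediate, separated from Tregs by a gap, without PD-1 or CD127 restrictions.
3. Continue using CD25/CD127 for blood.
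4. Surface-stain spare digests from several donors, then fix and stain for FOXP3 and Helios.
5. For both candidate Treg gates, divide gated double-positive cells by all gated cells for purity, and by all double-positive CD4+ cells for recovery. Use both to finalise the gate.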